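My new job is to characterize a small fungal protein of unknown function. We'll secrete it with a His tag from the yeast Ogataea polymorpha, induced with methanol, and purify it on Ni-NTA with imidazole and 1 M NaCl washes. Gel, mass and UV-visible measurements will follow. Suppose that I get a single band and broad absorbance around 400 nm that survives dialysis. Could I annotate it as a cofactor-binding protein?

The inference assumes that whatever stays with a protein belongs to it. Yet persistence shows only tight binding. A compound acquired from the production host can be just as tenacious, and a single band excludes only other proteins.

In the related yeast Pichia, methanol induction yields a yellow pigment that remains on secreted nanobodies through these very washes and absorbs in this very region. I can't assume that Ogataea or my protein behaves alike, but the resemblance is close enough to suspect it. I could end up assigning a cofactor, and hunting for redox activity, because of a stain from the medium.

I'll purify a cofactor-free nanobody from the same host alongside. Color on that would point to the culture. I'll also borrow the Pichia remedy for half of each sample: 20 column volumes of 1% LDAO over the immobilized protein, then 30 without detergent before elution. This clears the pigment from nanobodies without noticeable protein loss, whereas Triton X-100 achieves nothing. Since my protein may be less tolerant, I'll check its folding and look for it in the wash.

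If both proteins lose the same broad peak, host pigment becomes the likelier explanation. Detergent could also extract a real cofactor, so I'll keep the LDAO wash for analysis, and withhold the annotation until the colored compound is identified.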